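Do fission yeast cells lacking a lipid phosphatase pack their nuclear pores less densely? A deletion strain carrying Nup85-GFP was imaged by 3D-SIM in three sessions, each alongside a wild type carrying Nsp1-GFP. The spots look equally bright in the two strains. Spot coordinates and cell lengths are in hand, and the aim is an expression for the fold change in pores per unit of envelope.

The tagged nucleoporin changes along with the genotype. To see the consequence, approximate observed density, meaning spots divided by convex hull area, as

D = ρ × m × s × r,

where ρ is true density, m a marker factor, s a session factor, and r the fraction recovered after neighbors merge. Within one session, s cancels:

D₁/D₀ = (ρ₁/ρ₀) × (m₁/m₀) × (r₁/r₀).

Markers give reproducibly different counts, and neither brightness nor subcomplex predicts m. The present design therefore cannot separate m₁/m₀ from the biological effect, however many nuclei are counted.

Make m cancel by imaging a Nup85-GFP wild type beside the deletion, with matched cell cycle stages and fixed detection settings. Divide each density by that session's control mean, and report the ratios across independent replicates. Including the Nsp1-GFP wild type measures the marker offset too.

Only r remains. It falls with crowding, so estimate it from simulated nuclei with your blur and noise, and divide counts by it. That correction cannot remove m, whose cause is unresolved.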